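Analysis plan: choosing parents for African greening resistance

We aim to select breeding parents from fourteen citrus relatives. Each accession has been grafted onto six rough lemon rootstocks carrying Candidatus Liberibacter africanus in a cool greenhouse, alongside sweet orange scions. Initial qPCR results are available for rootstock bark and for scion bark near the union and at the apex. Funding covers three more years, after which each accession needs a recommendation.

Classification will rest on leaves, forced regrowth, and transmission. Scion bark Ct will be reported but will never exclude a parent, whatever its strength or sampling height. Bacteria can enter from the rootstock, and qPCR cannot distinguish living from dead cells. With the Asian greening bacterium, even apical wood occasionally reaches control levels without positive leaves or transmission.

Sweet orange scions will undergo every procedure. Provisionally, Ct values up to 34 will be positive, 34–36 suspect, and above 36 negative. Only plants with confirmed rootstock infection will enter the analysis. We will then collect outcomes in this order.

1. Midribs and young flush will be assayed separately from bark, repeatedly over two years. Bark-positive plants will remain unresolved pending these results.
2. During the first year, two 3–5 cm pieces of apical budwood per plant will be grafted onto healthy sweet orange, with a portion of each assayed. Recipients will be tip-pruned at three months and leaf-tested at 12 and 24 months.
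3. Where material allows, cuttings will be rooted early, before rootstocks decline, and their leaves assayed after ten months.
4. Once other sampling is complete, scions will be cut to 5 cm above the union to draw bacteria into regrowth. New leaves will be assayed after 30 days.

An accession will be excluded for reproducible leaf infection or transmission comparable to sweet orange. It will be recommended if leaves, regrowth, and recipients remain negative while the corresponding controls become positive. Negative apical bark will add confidence. Otherwise, the designation will be "apparently resistant, with bacterial DNA in stems," and monitoring will continue. Failed grafts and cuttings will be missing observations, and decline alone will not count as susceptibility.

Support for these rules comes from few genotypes, one rootstock, and a different Liberibacter species. We will therefore tabulate transmission from qPCR-positive budwood separately to check whether they hold here. We will not claim field resistance or rule out low-level or transient infection.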